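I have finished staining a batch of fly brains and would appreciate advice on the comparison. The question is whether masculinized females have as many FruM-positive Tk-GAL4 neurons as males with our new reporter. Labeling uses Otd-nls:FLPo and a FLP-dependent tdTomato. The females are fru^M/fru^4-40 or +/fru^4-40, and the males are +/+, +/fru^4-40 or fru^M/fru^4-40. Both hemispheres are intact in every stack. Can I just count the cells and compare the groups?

Yes, count and compare them as you intended. Masculinized females can give misleadingly low numbers when fru^M sits opposite a wild-type allele, and interpretation is also harder when the hypomorphic fru^FLP supplies the recombinase. Your test females carry fru^M over the deficiency, and your recombinase lies outside fru. Neither concern applies, so no further crosses are needed.

Code the files so that the scorer cannot see sex or genotype. Identify the cluster from its projections and FruM signal, then count the cells on each side, noting any with weak tdomatoes-channel fluorescence. Average the two sides so that each fly contributes one value.

Run an ANOVA across your five groups, followed by Tukey's test, and report the differences with confidence intervals. Males usually have around five or six of these neurons per hemibrain, but the figure depends on the reporter, so use your own males as the standard. The control females should lack them.

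If the masculinized females closely match the males, and traced projections agree, take the result at face value: FruM is sufficient to specify these neurons in females.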